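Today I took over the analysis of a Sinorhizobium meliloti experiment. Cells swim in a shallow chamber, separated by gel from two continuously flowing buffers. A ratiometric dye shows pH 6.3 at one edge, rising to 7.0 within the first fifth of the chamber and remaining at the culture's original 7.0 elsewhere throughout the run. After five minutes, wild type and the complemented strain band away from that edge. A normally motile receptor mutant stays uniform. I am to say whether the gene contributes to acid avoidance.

These bands arise as swimmers leave the acidic edge and collect in neutral medium. If a dose of acid had lowered pH throughout the chamber, a missing band could reflect behavior in acidified medium, and I would need to film immediate escape from a tiny source. Here, the dye shows a maintained gradient against an unchanged background, so that concern does not apply.

I will compare the endpoint density profiles across replicates as planned. If the defect and rescue are consistent, I will report that acid avoidance requires this gene under these conditions.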